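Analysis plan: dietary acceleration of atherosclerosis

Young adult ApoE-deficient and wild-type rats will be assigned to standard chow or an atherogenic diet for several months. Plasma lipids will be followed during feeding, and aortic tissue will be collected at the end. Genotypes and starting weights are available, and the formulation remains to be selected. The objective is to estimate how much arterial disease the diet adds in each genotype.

Survival in knockouts will govern diet selection. The obvious choice, Paigen diet with about 21% fat, 1.25% cholesterol and 0.5% cholic acid, is excluded because it can suddenly kill an entire knockout group within two weeks, apparently from lung edema. Months of good health in wild-type animals provide no assurance.

Because findings are inconsistent between laboratories, investigators must check a milder, cholate-free candidate locally in a few knockouts for four weeks or longer. Breathing and activity will be observed at least twice daily throughout, with lipids measured at baseline, about day five and weekly. Persistently steep increases will trigger withdrawal, and labored breathing will trigger euthanasia. Edema or emboli at prompt necropsy will eliminate the candidate. If none passes, the study will use chow alone. Surveillance will continue after enrollment.

The primary outcome will be 100 × Oil Red O-stained plaque area / aortic root area, averaged per rat across ten frozen sections about 180 µm apart. Each diet group will be compared with chow-fed animals of the same genotype.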